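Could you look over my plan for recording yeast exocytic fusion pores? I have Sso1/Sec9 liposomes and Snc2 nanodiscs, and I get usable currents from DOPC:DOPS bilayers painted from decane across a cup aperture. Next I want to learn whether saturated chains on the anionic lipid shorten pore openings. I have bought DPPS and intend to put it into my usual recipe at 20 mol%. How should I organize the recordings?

Change how the lipid reaches the aperture first. DPPS dissolves too poorly in decane for painting, so you risk either failed membranes or good seals containing less DPPS than you weighed. Neither warming nor chloroform premixing is a dependable cure, and staying with DOPS removes the saturation you want to test. Supply the lipids from water and bring in decane last.

1. Suspend 18.9 mg DOPC and 4.5 mg DPPS in 1 mL pure water, giving 30 mM lipid at 80:20.
2. Combine 5 µL with 1 µL of Sso1/Sec9 liposomes, at about 400 µM lipid and 400 nM protein. This replaces fusing them in later.
3. Place the drop over the aperture and dry the cup horizontally in a vacuum desiccator for 60 minutes.
4. Mount it promptly and fill the interior (trans) with 25 mM HEPES, 10 mM KCl, pH 7.4.
5. Press firmly on the top of the cup until a little buffer passes through the lipid plug.
6. Fill the cis side with 25 mM HEPES, 100 mM KCl.
7. Reseal the hole using a fine brush dipped in plain decane, which helps the hydrated lipid form a bilayer.
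8. Exchange the cis buffer to clear loose material. Add Snc2 nanodiscs once capacitance shows thinning and the baseline is quiet.

If several pores open together, reduce the t-SNARE. Repeat your DOPS recordings by this route too, since using the painted ones would confound saturation with preparation.

Run those DOPS controls first, because your yeast proteins may not survive drying. Look for pores that appear only when both SNARE partners are present. The bilayer retains some decane, and a seal does not establish its DPPS content. For an indirect check, use neuronal SNAREs with synaptotagmin-1, where 0.5 mM free calcium should stabilize pores in DOPS but not DPPS.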